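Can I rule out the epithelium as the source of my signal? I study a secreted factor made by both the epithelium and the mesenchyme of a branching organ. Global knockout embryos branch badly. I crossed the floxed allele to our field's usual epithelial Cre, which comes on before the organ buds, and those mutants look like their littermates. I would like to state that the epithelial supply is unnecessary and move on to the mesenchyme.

Report a negative result for that genotype only, and test the epithelium again with an independent driver, even one that starts later. Early onset does not guarantee complete deletion. Efficiency depends on the pairing of driver and allele, and cells that escape can supply a secreted factor to their neighbors. A later driver can therefore reveal a defect that the usual one misses entirely.

First, sort epithelial cells during branching and quantify the remaining floxed exon. A Cre reporter cannot replace this, since it shows recombination only at its own locus. Then score the second cross, with Cre-only controls, for the defects seen in the global knockout. Concentrate on branches formed after that driver becomes active.

Meanwhile, write: "No branching defect was detected in this genotype at the stages examined. Because deletion may be incomplete, an epithelial requirement is not excluded." Study the mesenchyme too, but remember that both compartments may be needed.

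Experience with this problem varies between labs, so use your own deletion measurement to check whether it applies.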